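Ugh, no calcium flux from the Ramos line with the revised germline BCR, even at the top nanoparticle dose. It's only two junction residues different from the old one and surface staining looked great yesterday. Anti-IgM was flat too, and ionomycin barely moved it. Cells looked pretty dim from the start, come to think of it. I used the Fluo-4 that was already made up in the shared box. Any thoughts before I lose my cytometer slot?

My bet is bad Fluo-4 or failed loading. Ionomycin bypasses the BCR, so dim cells that barely respond mean this run says nothing about your junction changes. The AM ester hydrolyzes in wet DMSO or aqueous buffer, making that shared tube the main suspect.

Dissolve a fresh vial in dry DMSO and load fresh cells at about a million per mL with 1 to 2 micromolar dye and 0.02% Pluronic F-127. Give them 30 minutes at 37 degrees in the dark, wash, and rest 10 to 15 minutes in buffer with calcium. Load the old line alongside if it's handy.

While they load, check that your running buffer wasn't calcium-free PBS or FACS buffer with EDTA. Try ionomycin on leftover cells in warm HBSS with 1 to 2 mM calcium, since a restored response points to the buffer. Also check viability, and confirm the FITC channel and voltage with beads. If freshly loaded cells start bright and then fade, add 1 to 2.5 mM probenecid.

Test a spare aliquot with 1 micromolar ionomycin, flush thoroughly, then try 10 micrograms per mL anti-IgM on another. Only use nanoparticles once both work. Reloading takes about an hour, so if you have less, swap slots now.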